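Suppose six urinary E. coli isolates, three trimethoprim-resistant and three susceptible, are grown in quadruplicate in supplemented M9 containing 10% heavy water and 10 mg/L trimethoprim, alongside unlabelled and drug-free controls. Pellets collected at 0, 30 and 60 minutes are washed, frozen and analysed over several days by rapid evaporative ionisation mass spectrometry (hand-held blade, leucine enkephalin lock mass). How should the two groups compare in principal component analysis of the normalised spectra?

Your readout depends on trimethoprim slowing lipid synthesis, which it does only indirectly. Susceptible cells could therefore keep labelling and look resistant while every control behaved. In M9, though, folate blockade soon depletes glycine, methionine and purines, curbing growth, and amino acid supplements alone leave the purine shortage. Supplying both amino acids and purines could sustain lipid synthesis through the hour, and thymidine would further bypass the drug. Check your recipe for nucleosides or yeast extract. Without them, I would expect some early labelling followed by a marked slowdown.

The lock mass also corrects only mass drift, leaving daily differences in blade contact and relative intensity. These could separate groups run on different days, so interleave them. They are unlikely to imitate labelling, since 10% heavy water adds several deuteriums to each new phospholipid.

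I would expect no separation by susceptibility at time zero, partial separation at 30 minutes and the clearest difference at 60. Treated resistant isolates should move with their labelled, drug-free controls, while susceptible ones stay nearer the unlabelled samples, without necessarily overlapping them. Compare each isolate with its own controls, and confirm that the loadings show heavier phospholipid isotopologues.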